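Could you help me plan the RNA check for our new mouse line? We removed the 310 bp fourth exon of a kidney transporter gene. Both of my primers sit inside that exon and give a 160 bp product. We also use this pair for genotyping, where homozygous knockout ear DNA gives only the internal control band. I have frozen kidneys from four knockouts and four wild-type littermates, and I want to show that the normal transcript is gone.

Standard RT-PCR will do the job. The time to distrust this assay is when a gene has a transcribed retrocopy, a spliced mRNA reinserted into the genome, which carries both primer sites and produces a normal-sized band even in a null. Your genotyping already answers that concern. Because your primers share an exon, any such copy would give the 160 bp product from knockout DNA. It does not appear, so you can proceed as usual.

1. Extract RNA from comparable pieces of all eight kidneys. Use clean tools for each animal, and check RNA concentration and integrity.
2. Treat the RNA with DNase. This matters here because your primers give the same product from wild-type genomic DNA and cDNA.
3. Reverse-transcribe equal amounts of RNA, and prepare a matching tube without reverse transcriptase for each sample.
4. Amplify all samples with your exon 4 pair under the same conditions, including a water control. Set up away from the bench where you handle genotyping products, since they are perfect templates for this reaction.
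5. Amplify a housekeeping transcript from every cDNA, so that an empty lane cannot be blamed on a failed preparation.
6. Run the products on a 2% agarose gel. Expect the 160 bp band in wild types, and nothing in the knockout, no-RT or water lanes.
7. Run a second pair in exons flanking the deletion, because the first cannot detect RNA that skips exon 4. Sequence any shortened product and check its reading frame.

If the controls behave and the knockout lanes in step 6 are blank, report that the intact transcript is undetectable in kidney. Should a knockout show the 160 bp band, repeat with fresh reagents and genotype that tissue again, since carryover or a sample mix-up would be the likely explanation.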